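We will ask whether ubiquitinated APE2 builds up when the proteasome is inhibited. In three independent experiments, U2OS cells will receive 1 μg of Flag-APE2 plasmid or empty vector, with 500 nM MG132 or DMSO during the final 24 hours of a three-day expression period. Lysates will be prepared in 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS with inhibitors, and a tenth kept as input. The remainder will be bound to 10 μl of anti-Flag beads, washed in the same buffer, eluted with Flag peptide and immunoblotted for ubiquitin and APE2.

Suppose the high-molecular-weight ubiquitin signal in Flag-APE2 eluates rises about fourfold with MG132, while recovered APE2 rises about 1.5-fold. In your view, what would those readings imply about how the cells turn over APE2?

Those readings would support the conclusion that APE2 is ubiquitinated and that at least part of the Flag-APE2 pool is normally degraded by the proteasome.

The ubiquitin signal rises more than the recovered protein does. Dividing fourfold by 1.5-fold gives roughly 2.7 times as much ubiquitin signal per unit of APE2, so simply pulling down more APE2 does not explain it. This is the expected pattern when ubiquitination continues but removal of the marked protein is blocked. The smaller rise in APE2 itself also fits, since conjugates are usually a minor, short-lived fraction that can grow severalfold with little change in the main band.

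Could the smear belong to other proteins, given that MG132 raises ubiquitin conjugates throughout the cell? They would have to stick to the beads or remain bound to APE2 in substantial amounts. Lysis and washing in NP-40, deoxycholate and SDS remove most loose associations, peptide elution favours Flag-bound material, and the MG132-treated empty vector sample directly shows the bead background. A tightly bound partner could contribute, since the buffer is not fully denaturing, but with a clean control lane and a smear extending upward from APE2, the overexpressed bait is much the likeliest source.

The numbers do not give a half-life or the share of turnover that goes through the proteasome. Ubiquitin blotting reflects chain length as well as the number of modified molecules, and 500 nM MG132 probably inhibits only partially. The inputs are the best place to measure the change in total APE2.

If the pattern holds across all three experiments, you can reasonably report that ubiquitinated Flag-APE2 accumulates on proteasome inhibition, consistent with its turnover by the ubiquitin-proteasome pathway in U2OS cells.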